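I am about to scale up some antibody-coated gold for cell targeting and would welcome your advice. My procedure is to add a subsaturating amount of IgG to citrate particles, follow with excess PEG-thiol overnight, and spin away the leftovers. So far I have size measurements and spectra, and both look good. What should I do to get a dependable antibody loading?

Put a sulfur-terminated PEG linker on the antibody before it meets the gold. Roughly half should then stay attached, whereas your backfill and washes can remove all detectable adsorbed IgG, despite its head start and low coverage.

Working at 4 °C throughout, combine 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate and IgG at 2.5:1 overnight in pH 8.6 HEPES-buffered saline. Allow two hours with gold, then finish as before. This loss is not seen everywhere, so before scaling up, prepare both versions and quantify their DTT-released protein by SDS-PAGE.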